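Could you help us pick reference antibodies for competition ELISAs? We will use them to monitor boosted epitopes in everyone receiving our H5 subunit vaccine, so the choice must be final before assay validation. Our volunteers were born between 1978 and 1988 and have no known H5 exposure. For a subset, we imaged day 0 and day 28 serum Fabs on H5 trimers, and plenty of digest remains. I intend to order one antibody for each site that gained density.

Hold the order until you have mapped the same digests on seasonal H1. Your volunteers probably have H1 memory, which the related H5 can recall through avidity. The resulting Fabs may slip off H5 during size exclusion, leaving your ELISAs without a reference for a boosted site.

1. Obtain H1 trimers from the mid-1980s, around 1999 and 2009.

2. Run day 0 and day 28 separately on each, matching the H5 conditions and delays. Typical reactions contain 500 µg of digest and 10 µg of trimer, held for 16–20 hours at room temperature.

3. Shortlist every site that rises on H5 or any H1 relative to that antigen's own day 0 map. Unchanged H1 density only shows existing immunity.

4. Verify H1-only gains by competition on paired sera, since direct evidence for this effect is still slim. If you can get a matching monoclonal, weaker but real Fab binding to H5 supports recall.

5. Choose references for the combined list, and coat each assay with the antigen that revealed its site.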